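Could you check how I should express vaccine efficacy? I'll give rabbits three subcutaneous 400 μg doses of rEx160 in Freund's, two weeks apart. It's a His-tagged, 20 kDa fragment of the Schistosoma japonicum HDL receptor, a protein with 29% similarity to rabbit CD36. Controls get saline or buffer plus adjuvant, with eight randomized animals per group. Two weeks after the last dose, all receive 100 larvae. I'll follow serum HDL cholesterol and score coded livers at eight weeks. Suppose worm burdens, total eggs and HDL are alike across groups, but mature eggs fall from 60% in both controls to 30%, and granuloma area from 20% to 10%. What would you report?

I'd report a 50% reduction in the proportion of mature eggs and a 50% reduction in granuloma area, with no detectable effect on worm burden or total eggs. Each is 100 × (1 − vaccinated/control), using the adjuvant group, with confidence intervals based on rabbits as the units.

Could the antibodies be acting on the rabbits' own HDL receptors instead? At 29% similarity, shared epitopes are unlikely, and meaningful blockade of liver uptake should shift serum HDL, which hasn't moved. The matching controls also argue against an effect of Freund's alone. Since mature eggs drive granulomas, the two reductions fit together, so I'd describe this as efficacy against egg maturation and liver pathology.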